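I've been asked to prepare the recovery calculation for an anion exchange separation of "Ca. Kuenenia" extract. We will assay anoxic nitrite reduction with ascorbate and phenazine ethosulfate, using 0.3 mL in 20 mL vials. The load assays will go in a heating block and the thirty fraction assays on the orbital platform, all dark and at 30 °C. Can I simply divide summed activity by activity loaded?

My numerator and denominator will be handled differently. A ratio absorbs any such difference, and I can't infer its direction from what the extra treatment is supposed to accomplish.

Swirling ought to release NO and favour the fractions, yet the reported effect in this system is lower activity. I could miss weak fractions and blame the column. The observation is thinly documented, with no known cause or size, so I have no correction factor.

The fix has to come before the spreadsheet. I'll keep the large vials and have load, fractions and enzyme-free blanks all stand unshaken in one incubator for two to four hours, with fractions at one-sixth of the reaction volume. Then I'll scale the blank-corrected static rates to total sample volumes and divide.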